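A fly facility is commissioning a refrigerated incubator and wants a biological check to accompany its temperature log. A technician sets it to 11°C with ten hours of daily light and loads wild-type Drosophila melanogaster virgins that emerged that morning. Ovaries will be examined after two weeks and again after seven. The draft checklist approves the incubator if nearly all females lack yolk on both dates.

**1. What stands out about weeks two and seven?**

They fall on either side of the expected deep arrest. In newly eclosed females under these conditions, yolk develops in around half within two weeks, becomes uncommon near week three, and is back in around half by weeks six to nine while they are still cold. A sound incubator could fail both inspections.

**2. How should the technician choose a better date?**

The three-week estimate comes from narrow evidence, and some strains retain considerable yolk even then. She should find this stock's minimum in a verified incubator by sampling at weeks 0, 1, 2, 3, 4, 6 and 9. Each sample needs at least four separate vials of about ten females, with any egg chamber at stage 8 or above making a female positive.

**3. What should decide approval?**

She should verify temperature and lighting with independent loggers, then compare yolk incidence at the stock's minimum between the two incubators. Early or late yolk alone is no evidence of a fault.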